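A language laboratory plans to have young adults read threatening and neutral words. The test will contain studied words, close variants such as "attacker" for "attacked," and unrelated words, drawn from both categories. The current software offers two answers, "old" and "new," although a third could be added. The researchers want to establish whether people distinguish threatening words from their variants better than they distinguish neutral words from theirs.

The usual approach counts "new" answers to variants as successful discrimination, but this captures only one way of scoring the ability. To see why, consider what happens when "similar" is also allowed.

Write P(answer | item) for the proportion of items of one type given that answer. Every variant gets one answer, so P(old | variant) + P(similar | variant) + P(new | variant) = 1.

If rejecting a variant counts as success, we must subtract the tendency to reject even studied words:

N = P(new | variant) − P(new | studied).

If identifying the resemblance counts as success, we must subtract the tendency to see resemblance in anything:

S = P(similar | variant) − P(similar | unrelated).

Now move a tenth of the variants from "new" to "similar," holding everything else fixed. S rises by 0.1 and N falls by 0.1, although no fewer variants are mistaken for old. The two scores can thus rank categories oppositely, and nothing in this arithmetic identifies the better measure.

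In young adults tested immediately on scenes, N favors neutral material and S favors emotional material. Words may or may not follow suit. If they do, counting only "new" would give this laboratory a ranking that S reverses.

1. Pilot the three-answer task with an adequate sample before switching, since it is harder and isn't known to outperform old/new testing. Include all three item types in each category. You can start from 26 test items of each type per category and 2.5-second study exposures, which work for scenes.
2. Tell everyone that "old" means identical, "similar" means resembling a studied word, and "new" means completely new.
3. Calculate N and S for each participant and category.
4. Report both, with all response proportions and recognition, P(old | studied) − P(old | unrelated).

If N and S agree, proceed with that ranking. Otherwise, describe the result as dependent on scoring, and try a forced choice between each word and its own variant, with fresh items or readers, before calling either category better discriminated.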